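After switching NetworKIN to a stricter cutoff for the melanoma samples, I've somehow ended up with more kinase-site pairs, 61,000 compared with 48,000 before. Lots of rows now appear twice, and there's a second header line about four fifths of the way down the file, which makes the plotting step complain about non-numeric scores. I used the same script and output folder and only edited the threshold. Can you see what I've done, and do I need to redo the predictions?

It looks as though the script appended the new results to the old file, and you probably don't need to redo the predictions. The original 48,000 rows would end about four fifths of the way through 61,000, exactly where your second header sits. That leaves roughly 13,000 from the stricter run. Those pairs also passed the looser cutoff, hence the duplicates, and the header text is what upsets the plotting.

Back up the file, find the second header and save everything from that line onwards under a new name. Check that it has about 13,000 rows, that all scores meet the new threshold and that the repeats have gone. Don't just deduplicate the combined file, because that would keep all the old, weaker predictions.

If the second block looks incomplete, filter the first block at the new cutoff, which should give the same result. Then rerun the plots and anything else that read the combined file.

To prevent a repeat, look for append mode or a double greater-than redirect in the script and switch to overwriting, or give each run its own folder named for the cutoff. The separate folder also fixes it if the script merges every results file it finds.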